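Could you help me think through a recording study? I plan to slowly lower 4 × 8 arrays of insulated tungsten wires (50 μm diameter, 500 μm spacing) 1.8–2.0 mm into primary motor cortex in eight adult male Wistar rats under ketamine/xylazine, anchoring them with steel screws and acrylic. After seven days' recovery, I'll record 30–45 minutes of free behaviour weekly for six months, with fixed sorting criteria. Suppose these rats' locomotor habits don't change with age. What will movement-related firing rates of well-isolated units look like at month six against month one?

The detail that matters is the 500 μm spacing relative to the damage around each wire. A chronic 50 μm wire develops a glial sheath, with partial neuronal loss concentrated within roughly 50 to 100 μm. The wires themselves occupy under 1% of the array's footprint, and those zones amount to roughly 5 to 20%, leaving largely intact cortex between them.

Could losing inhibitory neurons there push firing rates up by month six? That would require substantial, preferential loss of inhibition that kept progressing after month one. But the injury affects excitatory cells too, and even a neuron near a tip draws inhibition from many interneurons spread over a few hundred micrometres. Much of the tissue response also develops in the first few weeks, so both time points share it. I wouldn't expect it to shift your comparison appreciably.

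With behaviour unchanged, movement-related firing rates of well-isolated units should look much the same at month six as at month one, with similar baseline rates and similar modulation around movement. You will probably have fewer such units, and smaller spikes on some channels, as encapsulation and electrode wear accumulate. That reduces your yield, while the units that still meet your criteria should fire normally.

Compare rate distributions within each rat, treating the eight rats as your replicates, since you will generally be sampling different neurons at the two times, and report unit yield separately.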